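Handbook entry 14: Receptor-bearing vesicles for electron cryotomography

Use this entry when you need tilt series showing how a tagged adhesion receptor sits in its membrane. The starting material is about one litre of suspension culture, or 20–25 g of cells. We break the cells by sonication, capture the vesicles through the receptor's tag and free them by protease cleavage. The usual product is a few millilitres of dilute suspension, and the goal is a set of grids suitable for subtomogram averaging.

Always plan a size-exclusion run between cleavage and freezing. Vesicles from well-washed resin can still image poorly, probably because protease, leftover proteins and tiny fragments fill the surrounding ice. Low-dose tilt images have little contrast to spare.

1. Work at 4 °C in 50 mM HEPES pH 7.4, 300 mM KCl. Spin the sonicate at 12,000g for 15 minutes, filter at 0.8 µm and keep the flowthrough from 10 ml of Q-Sepharose. This removes debris and strongly anionic contaminants.
2. Bind to affinity resin, wash extensively and cleave to recover tagged vesicles. Binding can include 0.5 mM fluorinated fos-choline-8, which is below its critical micelle concentration.
3. Reduce to 0.5 ml in a 100 kDa regenerated-cellulose filter, then spin at 10,000g for 2 minutes to pellet clumps. Reserve a little. The filter cannot replace the next step, because it retains all contaminants above its cutoff.
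4. **Load a Superose 6 Increase 10/300 column equilibrated in elution buffer, and pool the void, usually at 8.5–9 ml.** This step matters most. Vesicles pass around the beads unsorted, while smaller material enters them and falls behind. If recovery is low, look for very small vesicles in later fractions.
5. Bring the pool to about 30 µl in a 0.5 ml, 100 kDa filter to reverse the dilution. Hold it on ice and proceed at once.
6. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds so that they wet evenly.
7. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Screen blot times and an ultrathin carbon layer, since these settings are only starting values.

Support for the column is qualitative and comes from single-particle work. Freeze the reserve at equal vesicle concentration, compare areas of similar ice thickness, and drop the column only if the reserve images equally well.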